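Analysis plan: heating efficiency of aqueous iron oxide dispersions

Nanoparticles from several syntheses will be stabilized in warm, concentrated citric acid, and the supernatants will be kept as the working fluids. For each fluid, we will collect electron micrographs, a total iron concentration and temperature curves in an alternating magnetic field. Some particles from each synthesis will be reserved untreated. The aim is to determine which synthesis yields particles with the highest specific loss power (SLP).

The primary outcome will be power per gram of magnetic oxide. Warm citric acid can leave about half the iron as complexes or ultrasmall fragments that register in assays but barely heat, so dividing by total iron could halve SLP and reorder the syntheses.

For every batch, we will freeze a known volume V of final fluid and record moment against field to about 5 T. After subtracting water and holder backgrounds, we will extrapolate the linear high-field region to zero field to obtain the spontaneous moment m₀. The magnetic oxide concentration is c = m₀/(σV), where σ is the specific magnetization of bare cores of the post-treatment size, about 50 A·m²/kg at 7–8 nm.

Power will be heat capacity times heating rate, corrected for background and losses. SLP will be that power divided by (c × heated volume), expressed in W/g.

As a cross-check, we will calculate F = 0.70c/(total iron concentration). Reserved particles dispersed without citrate should give F near one. Otherwise, we will revisit σ and the calibrations. Reports will include F, field amplitude, frequency and σ, with its uncertainty propagated.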